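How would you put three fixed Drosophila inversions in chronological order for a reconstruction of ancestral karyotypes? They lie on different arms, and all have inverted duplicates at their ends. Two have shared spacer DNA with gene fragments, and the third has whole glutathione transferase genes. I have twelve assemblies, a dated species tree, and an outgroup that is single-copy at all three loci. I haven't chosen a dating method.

**Best answer:** The tempting move is to rank them all by one convenient measure. But similar-looking features can have different origins, and if the measure starts counting early for just one item, that item jumps up the ranking.

Ranked by copy divergence, your third inversion is the one at risk. Spacer DNA and fragments suggest copying during staggered-break repair, at the time of inversion. Whole genes may be much older, so you could assign that inversion to ancestors that never had it.

When an inversion cuts between established tandem genes, it leaves one at either end, facing opposite ways. The outgroup's single copy cannot rule this out, and neither can parsimony, because these cuts are not rare enough.

Start by scoring each inversion in all twelve species. Assign it to the branch between its carriers' common ancestor and their split from the nearest noncarriers. Then calculate T = K/(2r), with corrected divergence K and r near 0.011 per site per million years. For the first two, use noncoding sites and accept T if it fits the branch. For the third, use synonymous sites and treat T as an approximate maximum. Wherever the resulting intervals overlap, leave the order open.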